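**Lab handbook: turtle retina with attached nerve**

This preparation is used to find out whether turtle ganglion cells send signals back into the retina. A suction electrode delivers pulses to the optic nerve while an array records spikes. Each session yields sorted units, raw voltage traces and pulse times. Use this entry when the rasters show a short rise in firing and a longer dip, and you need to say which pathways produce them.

1. Choose units above 1 Hz, because dips are hard to detect in quieter cells. Apply 100–200 pulses in darkness, spaced by 1–1.5 seconds.

2. Separate the phases with bin edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Bootstrap trials against the 320 ms prepulse rate, with Bonferroni correction for the multiple bins.

3. **Repeat on the same units in 100 µM meclofenamic acid.** This gap-junction block matters most. Nerve pulses may change excitability directly, even when bath pulses fail and antidromic spikes are absent.

4. Look at the dip first, because its loss shows that the drug worked. Do not credit a surviving rise to coupling. Call an intrinsic origin only plausible, since residual coupling, excitatory synapses and efferents could contribute.

5. Separately apply 100 µM picrotoxin plus 1 µM strychnine. A dip removed by both treatments points to coupled inhibitory amacrine cells.

6. Give each phase its own conclusion. The expectation that the rise survives and the dip disappears comes from limited salamander work, so verify it in turtle.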